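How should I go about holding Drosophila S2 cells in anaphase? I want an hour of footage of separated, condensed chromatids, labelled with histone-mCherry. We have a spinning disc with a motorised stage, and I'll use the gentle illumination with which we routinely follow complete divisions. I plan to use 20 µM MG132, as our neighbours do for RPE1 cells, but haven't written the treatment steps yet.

Best answer: Most people would worry about light damage, but your settings already let cells finish dividing. I'd look instead at the change of cell type, since you have a drug that must act within minutes and a precedent from another species. Whenever the time allowed comes from a fast responder, a slow one can look unresponsive.

Microbiologists meet this with methane-producing cultures, which can consume carbon-13-labelled hexadecane weeks later than the ordinary compound, for unknown reasons. Harvest on the customary date and you may find too little labelled DNA from perfectly capable organisms.

Your equivalent of that date is the end of anaphase. RPE1 cells arrest when dosed at onset or 1–2 minutes before. S2 cells dosed then exit normally, probably because the drug enters slowly, and you might abandon a method that works.

In S2 cells, MG132 has to go in roughly 30–60 minutes before separation. You can't foresee onset that early, so mark many metaphase cells in drug-free medium, without favouring those about to separate. Take a baseline round, add the drug and leave it in. Revisit every position about every five minutes, ignoring early normal exits. That window rests on few cells, so check it as you go, and keep the cells that enter anaphase 30–60 minutes after addition.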